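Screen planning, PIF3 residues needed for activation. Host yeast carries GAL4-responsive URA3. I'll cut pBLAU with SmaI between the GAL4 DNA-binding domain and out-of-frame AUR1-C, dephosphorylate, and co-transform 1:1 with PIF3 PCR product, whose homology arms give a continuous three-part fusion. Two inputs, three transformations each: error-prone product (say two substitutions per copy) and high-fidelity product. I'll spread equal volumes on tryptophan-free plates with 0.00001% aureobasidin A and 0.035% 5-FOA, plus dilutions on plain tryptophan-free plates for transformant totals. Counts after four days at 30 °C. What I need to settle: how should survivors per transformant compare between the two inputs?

Let's work out what a survivor needs. It must translate through to AUR1-C and also leave URA3 quiet. High-fidelity PIF3 passes the first test and fails the second, while a full-length activation mutant passes both.

What about uncut or reclosed vector? It wouldn't activate URA3, but its marker is out of frame, so aureobasidin removes it. To survive, it needs an end-joining error that also restores the frame. Yeast joins blunt ends inefficiently compared with homologous gap repair, so these should be a small fraction of an already small class. Along with spontaneous reporter mutants, they give both inputs a low background. That background shrinks the fold difference, so we should subtract it, but it would have to rival the mutant frequency to hide the effect.

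How large is that frequency? As a rough estimate, if five to twenty of about 520 codons matter and a tenth to a third of changes there disable activation, two substitutions per copy give us a few mutants per thousand to a few per hundred. Stringent selection could recover considerably fewer, but we have room above rare escapes.

Now, what else differs between the inputs? Error-prone PCR introduces stops and frameshifts, which count on the plain plates but die on aureobasidin. At this mutation rate, that costs us roughly 10–20% of the library. The products may also recombine with different efficiencies, changing the share of empty vector in our totals. Neither error cancels exactly, but with matched DNA amounts, neither should erase a severalfold difference.

So we expect clearly more survivors per transformant from the error-prone input, probably severalfold or more, although survivors will remain a small minority. The high-fidelity plates should carry few colonies and give us the background, and the excess above it should be mostly full-length PIF3 missense mutants with impaired activation.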